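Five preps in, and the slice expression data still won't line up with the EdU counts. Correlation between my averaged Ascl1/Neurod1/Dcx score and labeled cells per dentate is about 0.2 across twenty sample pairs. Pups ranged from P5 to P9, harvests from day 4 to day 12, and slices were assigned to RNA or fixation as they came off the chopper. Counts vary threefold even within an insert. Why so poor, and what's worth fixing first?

The biggest problem is probably that your pairs aren't really pairs. If slices on one insert differ threefold, the slice you extract is a poor stand-in for the one you count, and even perfect assays would correlate weakly. Much of that spread probably reflects septotemporal position, cutting angle and damage. Twenty pairs also tell you little, since a correlation of 0.2 has a 95% interval of roughly minus 0.3 to 0.6, even before allowing for shared preps.

Second, the measurements cover different things. Bulk Neurod1 can stay flat in cultured slices while granule cell production collapses, so take it out of the score. Ascl1 marks progenitors, including glial ones, and Dcx reflects neurons born over an extended period. Dcx is still your best single transcript in untreated slices, though it understates the decline. EdU alone counts anything that divided, which in cultured slices includes many glia and microglia. Third, pup age and harvest day change these measures differently, as developmental neurogenesis declines and the injury response rises and subsides.

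Fix the sampling first. Use one age, say P7, keep slices in order from the middle of the hippocampus, and alternate neighbors between RNA and fixation on the same insert. Discard damaged slices by preset criteria, and use three or four per measurement from each pup. Keep one schedule, such as 10 µM EdU for 24 hours on day 4 and harvest on day 11. Count EdU/Prox1 double-positive cells blind through the full depth, and dissect out the dentate for RNA, normalizing to two or three stable reference genes.

Before another prep, plot each gene separately against the counts, marked by prep and harvest day, and restain for Prox1 if you still have the slices. Then do one run in which both members of each neighboring pair are counted. If neighbors don't agree with each other, qPCR won't agree with them either, and you need more slices per sample.

Standardizing also narrows the biological range, so validate Dcx, and Hes5 if RNA allows, against a large contrast. Compare freshly cut slices with day 7 cultures, pulsing sister slices at each time and using equal chases. Much of the decline can be over by day 3, so your current harvests may miss most of it. If a transcript stays flat while the counts fall, drop it and rely on EdU/Prox1 counts.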